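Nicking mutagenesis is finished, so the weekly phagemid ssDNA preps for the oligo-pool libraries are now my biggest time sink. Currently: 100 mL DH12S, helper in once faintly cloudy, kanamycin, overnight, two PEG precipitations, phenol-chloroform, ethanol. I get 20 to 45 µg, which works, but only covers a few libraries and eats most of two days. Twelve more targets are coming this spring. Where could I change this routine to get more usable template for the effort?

I'd add the helper later and make one large batch per template, since the DNA keeps for years at −20 °C and 500 mL takes little more handling than 100.

First improve the culture, because 1 µg/mL is a reasonable target. With DH12S and M13KO7, yield tends to follow the number of cells initially infected, so infecting at "faintly cloudy" could cost you several-fold. Grow a fresh colony in the full volume of 2xYT with carbenicillin to OD600 about 0.6, add helper at MOI 3 to 5, and add kanamycin to 50 to 70 µg/mL an hour later. Shake for 16 to 18 hours, without diluting, in baffled flasks no more than a fifth full. Not every lab sees this gain, so first compare both timings in small cultures.

Then shorten the purification. Spin out the cells twice, precipitate once with 4% PEG 8000 and 0.5 M NaCl, and replace phenol and ethanol with an anion-exchange maxi column, using an ssDNA protocol. An M13 silica kit is an option for small batches, but spin columns hold only about 10 to 20 µg and the template may extend less well. Compare one split batch with your current method in a real library reaction before switching.

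For spring, grow four to six sequence-verified targets together and hold the clarified phage at 4 °C, so that you can extract all twelve in one session.

Also try a quarter-scale library reaction and count transformants. Oligo pools often have few enough variants that this still gives hundredfold coverage, which could be your biggest saving.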